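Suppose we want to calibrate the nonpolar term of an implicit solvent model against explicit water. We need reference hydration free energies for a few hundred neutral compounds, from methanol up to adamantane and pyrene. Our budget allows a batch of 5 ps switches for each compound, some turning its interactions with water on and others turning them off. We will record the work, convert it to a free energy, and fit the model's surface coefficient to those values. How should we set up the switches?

The choice that matters here is the path between the end states. Linear coupling is the obvious one, but at this speed it can add about 2 kJ/mol of error, and as much as 10 or so with less well-tuned soft-core settings. Your fit would inherit that error.

Enveloping distribution sampling, or EDS, with a negative smoothness parameter nearly always dissipates less work, averaged over the two directions. Most of the saving comes from opening the solute's cavity earlier and more gradually. Expect adamantane to gain more than methanol, and remember that large solutes weigh heavily on a surface coefficient.

First, simulate the decoupled state A and the coupled state B at equilibrium. Keep soft-core Lennard-Jones and electrostatic interactions. The AMBER18 form, with its α = 0.5 and β = 12 Å², will serve.

Second, calculate ΔU = U_B − U_A in each ensemble, and take its mean μ and standard deviation σ.

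Third, give each compound its own smoothness parameter:

s = −10kT/(|μ_A − μ_B| + 2σ_A + 2σ_B).

The factor −10 is a starting value that works in simple models, and a better one may exist.

Fourth, move the energy offset between the two means:

E(λ) = (1−λ)μ_A + λμ_B.

Fifth, switch in both directions from equilibrium snapshots, using a custom integrator if necessary, on the potential

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Sixth, estimate the A-to-B free energy from the work values, for instance with Bennett's acceptance ratio, and add E(1). You shifted state B by that amount, so every reference value is wrong until you restore it.

Don't spend the saving on shorter runs, because neither path is reliable at 1–3 ps. At 5 ps both approach 4 kJ/mol accuracy for most solutes, and by 10 ps both agree with equilibrium calculations. Since we can afford 5 ps, we will build our reference set with EDS.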